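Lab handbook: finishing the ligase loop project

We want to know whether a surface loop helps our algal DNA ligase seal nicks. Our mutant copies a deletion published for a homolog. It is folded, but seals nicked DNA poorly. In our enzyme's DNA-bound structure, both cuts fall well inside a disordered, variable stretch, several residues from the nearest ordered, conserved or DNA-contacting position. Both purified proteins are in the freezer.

Comparing a copied deletion with wild type can mislead when the cut also removes a hinge residue that contacts the substrate. Here both cuts lie within the disordered interior and spare the hinges, so the ordinary comparison is sufficient.

1. Keep the existing construct, because there is no lost boundary contact to restore.
2. Titrate it beside wild type, because the amounts giving equal ligation show the size of the defect.
3. If the defect holds, report that the loop probably contributes to nick sealing, because the mutant is folded and retains its hinges.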